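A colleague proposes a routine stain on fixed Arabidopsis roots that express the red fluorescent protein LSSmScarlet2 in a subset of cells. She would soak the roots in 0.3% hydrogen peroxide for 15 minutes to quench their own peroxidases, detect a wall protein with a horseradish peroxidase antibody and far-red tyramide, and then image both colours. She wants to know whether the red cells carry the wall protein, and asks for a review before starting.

The soak needs testing first. That dose and time extinguish purified LSSmScarlet2 in phosphate-buffered saline (PBS). If fixed roots respond similarly, she would score expressing cells as negative.

She should image two spare fixed roots, then give one the soak and the other PBS for 15 minutes. After washing, she should image the same cells at identical settings. For each root, she divides the background-subtracted intensity afterwards by the starting value and counts the visible cells.

If both hold up equally, she can keep the soak and confirm once through the whole stain. If the peroxide root loses more, the first thing to try is dropping the soak and tyramide for a secondary antibody carrying a far-red dye.

"Can I count on that working in roots?" she asks.

No. It removes the peroxide, but it also removes the amplification, so a scarce wall protein could be too faint. Try it on a spare root. If you turn out to need the peroxidase stain and its soak, photograph the red cells beforehand and align the two images.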